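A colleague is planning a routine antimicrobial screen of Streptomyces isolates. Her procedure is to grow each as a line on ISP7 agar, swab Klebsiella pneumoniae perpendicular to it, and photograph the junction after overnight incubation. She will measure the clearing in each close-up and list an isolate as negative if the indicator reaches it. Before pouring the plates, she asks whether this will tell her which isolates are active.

The culture layout is sound, but the close-ups leave out part of the result. With some Streptomyces isolates on this medium, K. pneumoniae grows near the producer and is weakened or absent farther away. Her photographs would show healthy growth for those isolates, and she would list them as negative.

She also needs a picture of normal growth at every distance. An inactive isolate on a matching ISP7 plate provides it, as long as both plates share the same incubation and the same indicator suspension, adjusted to 0.5 McFarland. Each test streak should then be compared with that control from end to end. Her score sheet needs the inner and outer limits of each affected zone, and a column separating complete inhibition from impaired growth.

Unclear streaks deserve replicates swabbed inward and outward. A zone that holds its distance, with even controls, indicates activity. One that follows the stroke, turns up in controls or vanishes means fixing the swabbing or plates and retesting.

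She should photograph whole plates and score distant inhibition as positive, even with no clearing at the junction.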